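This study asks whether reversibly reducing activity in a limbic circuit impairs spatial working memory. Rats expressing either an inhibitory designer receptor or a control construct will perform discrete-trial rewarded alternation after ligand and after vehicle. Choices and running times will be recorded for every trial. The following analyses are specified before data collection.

**Conditions.** Task will be a within-animal factor, stationary or rotated. Stationary testing alone could underestimate impairment, because even cleaned arms offer visual and tactile cues that support compensation. On rotated trials, a symmetrical cross maze will move unpredictably through 90° or 180°, in either direction, between sample and choice. The start will remain south and the blocked position north. About twelve standard sessions and at least four drug-free rotated sessions will precede testing. Delay and handling will be matched, and drug and task orders counterbalanced.

**Outcome.** A choice is correct if it reaches the room location opposite the sample, whichever physical arm lies there.

**Checks.** Groups should have similar baseline accuracy and running times, and controls must clearly exceed chance under rotation.

**Tests.** A mixed ANOVA will assess virus × drug within each task. Claiming a rotation-specific deficit will require the virus × drug × task interaction. Bayes factors will separate preserved from inconclusive performance.

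**Limits.** Evidence for the added sensitivity is narrow. Rotation preserves directional information and may increase difficulty, so an effect will not establish a selective landmark deficit.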